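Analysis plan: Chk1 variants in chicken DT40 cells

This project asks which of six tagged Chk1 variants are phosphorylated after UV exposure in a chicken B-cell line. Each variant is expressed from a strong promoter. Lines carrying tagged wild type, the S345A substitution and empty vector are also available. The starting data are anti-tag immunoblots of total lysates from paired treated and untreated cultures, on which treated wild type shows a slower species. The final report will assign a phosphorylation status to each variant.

No variant will be called negative from total lysate. When only a small share of an abundant protein is phosphorylated, its slower form can fall below detection, and a visible wild-type shift does not show that weaker responses would be seen. Clear induced shifts will count as positive. Every other variant will undergo both enrichment and phospho-specific detection.

1. We will prepare treated and untreated cultures of the variants and all three controls, using a dose and recovery time that give strong wild-type phosphorylation.
2. We will lyse cells in cold 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF and 2 mM DTT, with orthovanadate and protease inhibitors, and clear debris at low speed.
3. We will rotate 10 mg of protein with mouse anti-tag antibody in 500 µL for one hour at 4°C, having titrated the antibody by Chk1 depletion. A further hour with 50 µL of protein A beads will follow.
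4. We will wash three times in lysis buffer and boil for five minutes in 120 µL of 2× Laemmli buffer.
5. We will run two 55 µL portions on 8% gels. One blot will receive a phospho-S345 antibody that recognizes chicken Chk1, and the other will receive rabbit anti-tag to assess recovery.

A reproducible UV-induced phospho-band will be positive regardless of strength. "No detectable S345 phosphorylation" will require an absent band, recovery comparable to wild type, a wild-type response, and no phospho-signal from S345A or vector. Anything else will remain unresolved.

We will compare calls with checkpoint delay in cells lacking endogenous Chk1. A functional variant that scores negative will prompt a review of sensitivity, although function will not determine the call.

This approach rests on sparse evidence from fission yeast, and its false-negative rate is unknown. We will therefore check the amounts and detection limit by mixing treated wild-type lysate into S345A lysate in decreasing proportions. Negative calls will say nothing about other sites.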